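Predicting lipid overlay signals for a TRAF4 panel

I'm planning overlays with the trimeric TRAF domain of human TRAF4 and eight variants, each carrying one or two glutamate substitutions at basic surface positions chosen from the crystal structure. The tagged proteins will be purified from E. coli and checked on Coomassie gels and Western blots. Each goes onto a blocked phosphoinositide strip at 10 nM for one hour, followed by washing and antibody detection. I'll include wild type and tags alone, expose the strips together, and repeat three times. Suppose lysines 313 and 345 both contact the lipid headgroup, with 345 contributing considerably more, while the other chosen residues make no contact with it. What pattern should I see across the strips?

An overlay reports protein that stays on a lipid spot through washing. Replacing a contacting lysine with glutamate turns attraction to the headgroup phosphates into repulsion, at all three sites of the trimer. Substitutions elsewhere also lower the net positive charge, but salt screens those more distant effects, so they should matter much less.

Wild type should therefore light up the phosphoinositide spots, while the tags alone stay blank. K313E should give clearly weaker signals, and K345E little or none, as should any double variant containing it. Variants sparing both lysines should resemble wild type. Expect that ranking across the repeats, although spot intensities will not give you affinities.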